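Putting in more of a poorly soluble or self-associating substance can get you less out. Two things I've been reading make the point.

One concerns slowly disintegrating gel films that carry nanoparticles of a barely soluble drug. Raising the load can reduce even the total mass released, probably because the drug dissolves faster than it escapes and then precipitates inside the gel.

The other concerns soap-like molecules that displace a fluorescent dye from bacterial lipids. Beyond a certain dose the fluorescence drops, probably because mixed clusters capture and quench the dye. In both, the crowded sample gives an unfairly low estimate of what the material can do.

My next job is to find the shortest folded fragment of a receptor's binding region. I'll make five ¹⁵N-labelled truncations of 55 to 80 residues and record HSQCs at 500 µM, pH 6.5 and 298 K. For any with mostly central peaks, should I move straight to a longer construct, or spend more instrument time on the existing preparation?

My 500 µM tube is the overloaded film, and the core resonances are the drug that never emerges. Trimming could expose a sticky surface while leaving the fold intact. The resulting aggregates would tumble too slowly to show dispersed peaks, so I'd see flexible ends and overestimate the minimum length. The resemblance is only in the pattern, and the remedy has to come from protein NMR.

I'll take the second route, since random-coil peaks alone can't distinguish an unfolded fragment from a folded one that aggregates. Each doubtful truncation gets a long acquisition at about 20 µM, followed by CHAPS additions up to roughly 10 mM. If many dispersed peaks return, it stays on my list. CHAPS might obstruct binding, so I'll check function without it too, following the ¹⁵N-labelled partner's intensities and shifts on adding a slight excess of unlabelled fragment.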